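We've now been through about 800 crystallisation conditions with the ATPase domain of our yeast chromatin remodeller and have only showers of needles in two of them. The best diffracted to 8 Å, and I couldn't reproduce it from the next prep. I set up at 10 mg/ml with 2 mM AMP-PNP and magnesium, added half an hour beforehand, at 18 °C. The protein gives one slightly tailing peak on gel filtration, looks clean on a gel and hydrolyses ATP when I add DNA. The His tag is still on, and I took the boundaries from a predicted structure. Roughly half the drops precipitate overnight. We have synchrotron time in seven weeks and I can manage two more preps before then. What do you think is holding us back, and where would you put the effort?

My best bet is flexibility. The two ATPase lobes move freely, and AMP-PNP often fails to hold them closed. I'd put most effort into the construct and ligand state.

- This week, run limited proteolysis with mass spectrometry to find floppy ends, and compare your boundaries with crystallised Snf2 relatives. Order two or three constructs with cleavable tags.
- Meanwhile, compare apo, ADP and ADP-beryllium fluoride by thermal shift, with and without a 15 to 20 bp duplex. Try 1 mM ADP, 2 mM beryllium salt, 10 mM NaF and 5 mM magnesium, with DNA in 1.2-fold excess.
- Use prep one for the current construct, removing the tag if cleavable. Add a heparin column to remove stray nucleic acid, which could explain the batch difference (A260/A280 should be near 0.6 without nucleotide), and discard the gel filtration tail.
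- Make seed stock from the needles now. Microseed into your screens, and into grids around both hits with less precipitant, at 4 and 18 °C. This is your best chance within seven weeks.

Half the drops precipitating is reasonable, so stay near 10 mg/ml. Spend prep two on the best trimmed construct by week four, and freeze crystals as they appear. If nothing improves, try in-drop chymotrypsin at about 1:1,000 by weight, and ask for a microfocus beam for the needles.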